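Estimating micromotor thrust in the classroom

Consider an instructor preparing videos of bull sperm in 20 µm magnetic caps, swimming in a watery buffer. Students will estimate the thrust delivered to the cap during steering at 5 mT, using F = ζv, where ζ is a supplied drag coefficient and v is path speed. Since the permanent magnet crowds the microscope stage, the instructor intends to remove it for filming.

The videos must be made with the magnet in place. A static 5–10 mT field makes these swimmers about 1.6 times as fast along their paths, possibly by restraining head turning and thereby altering the beat's shape. Beat frequency remains the same as far as can be measured. For a given ζ, calculated thrust is proportional to speed, so field-free footage would make both figures about 40% too low. A 5 mT field already gives most of the gain. Film at that strength, and have students take v from those tracks.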